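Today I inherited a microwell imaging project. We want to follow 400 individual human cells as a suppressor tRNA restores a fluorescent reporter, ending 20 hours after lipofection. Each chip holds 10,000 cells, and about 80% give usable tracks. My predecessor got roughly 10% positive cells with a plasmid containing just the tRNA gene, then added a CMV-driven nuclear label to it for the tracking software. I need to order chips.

On the old numbers, one chip gives 800 tracks. However, the label puts a strong Pol II cassette on the same molecule as a Pol III gene. That can reduce the share of cells with readthrough severalfold, to below 2% at my endpoint. A quick look would reassure me falsely, because labeled nuclei could be plentiful and the remaining responders normally bright.

First, I'll put the label on a separate plasmid and co-transfect it. This is the decision that matters most. I'll also inspect the tRNA backbone for other Pol II units, including resistance genes.

Second, if tracking really requires one plasmid, I'll try a weaker promoter for the label. Inverting the insert is unlikely to help, since the loss occurs in both tandem and convergent arrangements.

Third, I'll budget for a tenfold drop with the combined construct until I have measurements. Cells needed equal desired tracks divided by the product of positive fraction and recovery. That gives 400 / (0.01 × 0.8) = 50,000 cells, or five chips. Tenfold is only a planning allowance.

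Fourth, I'll pilot the tRNA-only plasmid, the combined one and the two-plasmid mixture at equal copy numbers, topping up with promoterless DNA and holding the reporter constant. A label-only condition will show background readthrough. A combined plasmid with an inactive label cassette will tell me whether activity or added size is responsible.

Fifth, I'll score at 12 and 20 hours, because the gap can widen with time. I'll count all live cells independently of the label, calculate the reporter-positive percentage and examine brightness separately. The 20-hour percentage will determine my order.

The evidence covers one cell line, short times and closely spaced promoters, with tRNA output inferred from readthrough. Altered plasmid location in the nucleus is only a proposed explanation. My pilot must also confirm that splitting the plasmids actually preserves readthrough.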